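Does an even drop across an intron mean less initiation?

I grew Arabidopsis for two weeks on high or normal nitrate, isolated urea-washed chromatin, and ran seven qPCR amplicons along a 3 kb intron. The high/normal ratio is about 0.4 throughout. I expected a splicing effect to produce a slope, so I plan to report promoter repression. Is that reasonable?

Faster splicing could look identical. Washed chromatin may retain slowly degraded lariats whose 3'-weighted signal cancels the nascent gradient, although this is unlikely in long mammalian introns.

Tile total RNA too, and inspect the calibrated control first. If it declines, degradation outpaces elongation, and a total RNA ratio rising toward the 3' end indicates slower splicing. If it climbs, that rise suggests faster splicing.

Then fit both fractions to S(x) = F[(L − x)/v + 1/ks + fx/kd], with position x, intron length L, initiation F, elongation speed v, processing rate ks, degradation speed kd and retained fraction f (1 for total RNA).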